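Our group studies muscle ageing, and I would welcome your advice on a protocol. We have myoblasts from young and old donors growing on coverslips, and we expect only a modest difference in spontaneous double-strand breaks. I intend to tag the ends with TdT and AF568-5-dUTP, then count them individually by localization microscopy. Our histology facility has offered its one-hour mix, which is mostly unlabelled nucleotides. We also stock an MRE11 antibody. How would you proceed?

I would replace the facility's mix with a dye-rich one and incubate twelve times as long. Natural nucleotides appear to be added much more quickly than AF568-5-dUTP, so a brief reaction dominated by them can extend an end without ever making it fluorescent. With so few breaks, you cannot afford those losses.

First, pre-extract the myoblasts, fix them and wash. Cover each coverslip with roughly 100 µL of TdT reaction buffer containing 50 µM dye-dUTP, 10 µM total natural dNTPs and around 4 µL of TUNEL kit enzyme. Hold at 37 °C for 12 hours in darkness, with enough humidity to prevent drying. Rinse three times in PBS, block for half an hour and stain for MRE11. Any EdU click step also belongs after blocking.

Second, run a pilot before spending donor material. These amounts reflect one laboratory's qualitative experience, the explanation is an inference, and the best dNTP level, possibly even zero, is unsettled. Damage one batch of cells uniformly and try several dNTP levels and durations. Settle where cluster numbers, after background subtraction, no longer climb and a coverslip without TdT shows little signal. Judge by how many ends appear before considering their brightness.

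Third, establish that the clusters reflect breaks, as other free 3′ ends are substrates too. Overlap with MRE11 should increase after neocarzinostatin (200 ng/mL, one hour) but not after fork stalling with hydroxyurea (1 mM, four hours). To discount accidental overlap, scatter one channel's clusters randomly within each nucleus about 20 times and calculate observed overlaps divided by mean randomized overlaps. A value of 1 is chance, and untreated cells are your reference.

Finally, process both age groups together. Replication sites give signal even without treatment, so compare cells at similar cell cycle stages. Present the result as a relative difference, since absolute detection efficiency has not been determined.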